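Useful output often peaks before the driving force does. I met this twice in today's reading.

In yeast, nicking DNA on both sides of a repeated gene can add copies. Two strong nicks can add fewer than a strong nick paired with a weaker one, possibly because simultaneous breaks prevent productive repair.

Bottle gourd seeds soaked in bacteria that deliver a gene-silencing vector respond best to a fairly dilute suspension. At the density customary for leaves, far fewer seedlings are silenced, possibly because they are stressed. In both cases, the strongest treatment loses to a moderate one.

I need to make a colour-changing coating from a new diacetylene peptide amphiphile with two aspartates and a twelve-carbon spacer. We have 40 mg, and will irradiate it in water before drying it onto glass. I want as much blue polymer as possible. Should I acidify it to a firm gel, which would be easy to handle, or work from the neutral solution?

Acid is my version of the second strong nick or the crowded soak, and polymer is my output. These systems share no mechanism, so they only give me grounds for suspicion. Still, if the firm gel reacted poorly, I could waste the batch and blame the sequence.

There is a closer precedent. A glutamate-bearing diacetylene amphiphile polymerizes best as a pourable liquid at pH 7, and less when acid suppresses its charge, apparently because the reaction depends on a packing geometry that stronger assembly needn't supply. My aspartate version may peak elsewhere.

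I'll begin with the neutral solution, about 5 mM and free of added salt, and put small portions at pH 5 and 9. Spectra taken between 30 seconds and an hour of irradiation will give me integrated absorbance from 400 to 700 nm and the 640/530 nm ratio for blueness. I'll refine around the best pH before committing the rest, whether or not it gels.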